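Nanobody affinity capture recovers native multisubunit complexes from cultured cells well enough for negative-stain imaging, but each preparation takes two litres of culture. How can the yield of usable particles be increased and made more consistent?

The biggest gain usually comes from keeping the sample concentrated and intact, since a negative-stain grid needs only about 3 µL at 10 to 50 µg/mL. First blot equivalent fractions of lysate, pellet, flow-through, eluate and stripped beads to find the loss.

I would lyse in two to three pellet volumes with protease inhibitors and nuclease, capture on 10 to 25 µL of magnetic beads for 30 to 60 minutes at 4 °C, and wash briefly three times. Elute in 20 to 30 µL by cleaving a protease site in the nanobody tether. Avoid spin concentrators, use low-binding tubes, and make grids immediately.

If the target stays in the pellet, screen salt and mild detergents or try cryomilling. If it flows through, add beads or move the tag. If it remains on the beads, lengthen the cleavable linker. Should subunits fall off, include their cofactors and try 0.05% glutaraldehyde for ten minutes in HEPES, then quench. Also check whether the nanobody competes with a subunit or selects a subcomplex, in which case use another epitope.

For consistency, freeze one large harvest in aliquots, use one nanobody batch, and score intact particles per field. Adsorbing for several minutes on freshly glow-discharged carbon often helps dilute samples. If material is still limiting, capture directly on nanobody-coated grids, accepting more background and some optimisation.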